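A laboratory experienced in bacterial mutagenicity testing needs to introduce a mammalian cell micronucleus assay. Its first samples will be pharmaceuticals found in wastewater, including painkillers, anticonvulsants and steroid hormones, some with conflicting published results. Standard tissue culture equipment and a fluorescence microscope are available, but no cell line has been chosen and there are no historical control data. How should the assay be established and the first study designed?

I would establish OECD TG 487 in TK6 cells, which are human, p53 competent and less prone to misleading positives than CHO or V79. Obtain authenticated cells, check for mycoplasma, freeze a bank and measure doubling time. Omit cytochalasin B, confirm division by counting, and stain slides with acridine orange.

Allow two to three months to demonstrate proficiency with mitomycin C, colchicine, cyclophosphamide with S9, and a negative such as mannitol. Build control charts from at least ten independent experiments. Your Ames S9 is suitable, at 1 to 2% final concentration.

Start with three or four pure compounds, including only one disputed substance. After range finding, treat duplicate cultures for 3 to 4 hours with and without S9, and continuously without it, harvesting at 1.5 to 2 cell cycles. Limit the top concentration by 50 to 60% cytotoxicity (relative population doubling), precipitation, or the lower of 10 mM and 2 mg/mL. Score 2,000 cells per concentration on coded slides, covering at least three concentrations plus controls.

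Define a positive beforehand as a significant, concentration related increase beyond your historical control limits. Repeat disputed results, using human lymphocytes if doubt remains. For steroids, use close spacing and, before calling one negative, add a 48 hour exposure without S9, with about 23 hours of recovery and matched controls. A 24 hour exposure can miss oestradiol even with recovery, possibly because arrested cells need longer to divide with the compound present. This is only a precaution for other steroids and exceeds the standard schedule, so justify it in your protocol. Report effective concentrations alongside wastewater levels, which are usually orders of magnitude lower.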